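Flow cytometry is meant to tell you how much of a protein each cell displays. For the enzyme ADAM10, however, one antibody's signal collapses as T cells die, although the enzyme grows more active. A membrane lipid probably tips the recognised region out of reach.

Microscopy has a similar trap. One antibody outlines aggregates of huntingtin protein while another stains them throughout, so relying on one can miss material. Its site is probably less accessible in the core, though nobody knows why. In both methods, signal depends on exposure as well as quantity. Bear that in mind with requests like this one.

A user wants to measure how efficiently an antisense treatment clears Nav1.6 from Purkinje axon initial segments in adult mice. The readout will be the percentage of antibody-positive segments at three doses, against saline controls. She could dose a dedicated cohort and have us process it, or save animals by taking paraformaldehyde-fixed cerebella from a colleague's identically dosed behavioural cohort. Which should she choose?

Success here is defined by missing signal, which an inaccessible target produces as readily as an absent one. Nav1.6 corresponds to the overlooked enzyme or aggregate core, and crosslinked tissue is the probable covering. Segments that retain channel could be scored as cleared. Saline controls cannot reliably correct this, because groups may be undercounted differently.

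We recommend the dedicated cohort. Another antibody is enough to reveal huntingtin, but here the supported remedy changes fixative and antibody together. In mutants, that can abolish an apparent Nav1.6 deficit, so even partial depletion in paraformaldehyde needs confirming. Request perfusion with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, with overnight postfixation. Select an antibody that detects virtually all saline-control segments, and locate them by the enclosing Kv1.2-positive pinceau, avoiding the thicket of ankyrin-G in the granule layer.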